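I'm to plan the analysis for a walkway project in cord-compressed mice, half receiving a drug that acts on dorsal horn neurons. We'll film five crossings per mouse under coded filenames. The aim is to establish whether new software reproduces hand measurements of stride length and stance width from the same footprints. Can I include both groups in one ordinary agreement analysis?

Scorer bias is the obvious worry, but the coded files hide treatment.

What gives me pause is gait being recorded under a drug that could alter pain. A score misleads when a second trait moves it and the change is credited to the first. After compression, capable but hypersensitive mice can step short and wide, probably guarding, and be ranked weaker. Ranking them would take sensory tests, swimming and endpoint rotarod.

But I'm ranking nobody. Guarding may well occur, yet a shortened stride has one true length, and both methods see the same prints. I'll include both groups, plot software-minus-hand differences against their means, and calculate bias and limits of agreement, allowing for repeated crossings by each mouse.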